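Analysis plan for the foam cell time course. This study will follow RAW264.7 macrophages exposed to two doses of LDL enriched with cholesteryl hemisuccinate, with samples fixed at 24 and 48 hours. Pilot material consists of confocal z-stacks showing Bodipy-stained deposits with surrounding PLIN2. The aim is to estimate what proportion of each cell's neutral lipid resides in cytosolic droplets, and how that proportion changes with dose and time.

Images like these arise when LDL enters endolysosomes and its lipid either stays there or is hydrolyzed, exported and re-esterified into droplets. Bodipy stains both stores. PLIN2 (ADRP) is a useful droplet marker when lysosomal processing is intact, but after hemisuccinate loading it can also outline deposits that other evidence identifies as endolysosomal. Scoring by PLIN2 alone could put most of the lipid in the wrong compartment, so every outlined object will be tested for a lysosomal membrane.

**Cultures.** Both time points will include acetylated LDL as the droplet control and native LDL as the baseline. Serum will be retained to prevent heavy baseline loading. Viability will be recorded at each dose because the hemiester is toxic.

**Primary classification.** Cells will be co-stained for LAMP-2, PLIN2 and Bodipy. Line profiles will be taken in individual optical sections, with the ring threshold fixed so that control droplets are negative. Any core flanked by LAMP-2 peaks will be classed as endolysosomal, irrespective of PLIN2. A droplet must carry PLIN2 and have no LAMP-2 ring. Size will not determine class.

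**Outcome.** Within each cell, the summed volume of each class will be divided by total Bodipy volume. Droplets, LAMP-2-only objects, double-positive objects and unresolved objects will be tabulated separately. Pilot objects will be reported as "ADRP-decorated neutral lipid structures" of unassigned, though likely endolysosomal, location.

**Validation.** Findings differ between laboratories, and the supporting evidence uses one cell line, high doses and separate stains, leaving the double-positive fraction unknown. The analyst must therefore confirm the pattern locally. Electron microscopy will distinguish bilayer-bound dense deposits from monolayer-bound droplets. Mass spectrometry will compare cholesteryl linoleate-to-oleate ratios with the input LDL and controls, with a large fall indicating processing. A 96-hour particle-free chase will test whether the lipid persists, as trapped material should, or declines substantially, as droplets should.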